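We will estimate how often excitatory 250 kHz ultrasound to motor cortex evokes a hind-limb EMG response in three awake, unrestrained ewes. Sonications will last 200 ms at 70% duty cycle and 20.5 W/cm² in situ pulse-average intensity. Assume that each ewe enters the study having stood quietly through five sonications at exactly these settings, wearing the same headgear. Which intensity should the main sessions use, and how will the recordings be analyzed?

All main sessions will use 20.5 W/cm². This intensity causes head shaking or abrupt movement in most awake ewes, and those animals need it lowered individually. A sizable minority tolerate it, however, and these three will have shown that they do under the very pulsing to be studied. There is no reason to reduce their dose.

The primary outcome will be the proportion of sonications followed by a contralateral gastrocnemius EMG response. We will fix the detection threshold and response window in advance, and apply them to both legs. The analyst will not know whether a recording comes from an on-target, off-target or no-ultrasound session, and session order will be randomized.

We expect responses in fewer than a tenth of trials, without visible limb movement, and will schedule enough repetitions to estimate a low rate. Trials containing gross movement will be logged as artifacts and will not count as evoked responses. We will report each ewe's rates with confidence intervals, and proceed at the planned intensity for all three.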